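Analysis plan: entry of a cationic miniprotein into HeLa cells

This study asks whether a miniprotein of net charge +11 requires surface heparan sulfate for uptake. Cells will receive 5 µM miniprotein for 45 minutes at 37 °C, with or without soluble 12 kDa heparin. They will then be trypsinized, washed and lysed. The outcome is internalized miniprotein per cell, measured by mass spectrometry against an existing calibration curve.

Each lysate reading sums protein that entered alone and protein that entered in complexes. Heparin competes with the cell surface, but long chains overloaded with protein can also form aggregates and raise uptake severalfold, probably by endocytosis. A single dose could therefore mislead.

Capacity, n, will be measured by calorimetry or estimated from charge as 55/11 = 5 proteins per chain. The protein-to-chain ratio is R = 5/(dose/12), with dose in µg/mL. R equals n at 12 µg/mL, and competition controls require R ≤ n/3, or at least 36 µg/mL.

Low-dose effects differ between laboratories and include inhibition, so no direction is assumed. A pilot at 0, 1.5, 3, 6, 12, 36 and 120 µg/mL will locate any crossover before replicate numbers are fixed. Mixtures will not be filtered or spun.

An increase will be attributed to aggregate endocytosis only if light scattering detects particles, the effect reverses at 4 °C relative to cold protein alone, and a 20-residue heparin fragment gives no boost. Dependence on heparan sulfate will be tested separately with heparinases.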